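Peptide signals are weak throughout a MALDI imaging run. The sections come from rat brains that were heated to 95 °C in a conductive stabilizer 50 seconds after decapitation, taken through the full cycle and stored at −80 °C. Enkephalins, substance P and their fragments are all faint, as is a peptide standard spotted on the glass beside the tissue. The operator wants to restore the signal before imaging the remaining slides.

Weak neuropeptide images can result from freezing a brain without first heating it, because surviving peptidases turn intact peptides into fragments. These brains were promptly and fully heat-stabilized, so those enzymes are inactive. The faint standard on bare glass also points to a general sensitivity problem.

Proceed with routine troubleshooting. Spot fresh standard with fresh matrix on a clean target. If it remains weak, check laser energy, source cleanliness and detector settings. If it is strong, check the matrix batch, sprayer and slide conductivity. Then image an adjacent section, leaving tissue collection unchanged.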